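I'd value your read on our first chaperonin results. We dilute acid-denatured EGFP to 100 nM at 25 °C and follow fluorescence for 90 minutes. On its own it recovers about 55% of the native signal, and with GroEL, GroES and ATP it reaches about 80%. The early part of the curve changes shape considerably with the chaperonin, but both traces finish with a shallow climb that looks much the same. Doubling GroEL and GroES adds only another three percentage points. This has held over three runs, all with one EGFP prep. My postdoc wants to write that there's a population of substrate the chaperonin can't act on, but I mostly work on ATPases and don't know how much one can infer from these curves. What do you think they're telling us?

My best bet is that GroEL rescues molecules that would otherwise misfold or aggregate, while the shared tail is chromophore maturation. A prep can contain dark, immature protein that refolds and then slowly oxidises, which GroEL wouldn't accelerate. Proline isomerisation is also possible, but usually finishes within about half an hour. Neither establishes a population GroEL can't act on, since those molecules could be binding and cycling normally. Doubling the chaperonin only shows that its amount is barely limiting.

The curves alone can't prove maturation. To check, reduce the chromophore with 5 mM dithionite in 8 M urea and 1 mM DTT (95 °C, 10 minutes), then dilute 100-fold into aerated buffer at 25 °C and follow reoxidation. Fit your tail as a separate exponential. If the rates match, probably near 0.02 min⁻¹, exclude it from your folding fractions and say whether your yields include it.

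The missing 20% is a separate question. I'd consider these explanations, in order:

1. The reaction hasn't finished. Both traces are still climbing, so follow them for three to four hours with ATP regeneration, since accumulating ADP inhibits cycling. Try about 1 µM cyclophilin A too. A faster tail would support proline isomerisation, though no effect wouldn't exclude it.

2. The native reference overstates what is recoverable. Adsorption matters at 100 nM, and acid carryover can dim EGFP. Match the final pH, chaperonin and illumination in the reference, and use low-binding plastic.

3. Some EGFP is damaged or aggregates before GroEL captures it. Three runs on one prep can't exclude this. Try a fresh, gel-filtered prep and a shorter acid incubation, and dilute straight into GroEL with rapid mixing.

The most direct test of your postdoc's idea is to dilute into a twofold or greater excess of GroEL tetradecamer without GroES or ATP. If recovery is fully suppressed, including the tail, GroEL can bind the slow population. Add GroES and ATP after about 20 minutes to see what is released productively. If the tail persists with GroEL alone, your postdoc has evidence for a species that escapes capture, though it may already be folded and simply maturing. Should the shortfall remain unexplained, run the endpoint on SEC and blot for EGFP to see whether it is GroEL-bound, aggregated or free.

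For now, I'd write that GroEL/GroES raises recovery at 90 minutes from about 55% to 80%, including a slow phase in both conditions that may reflect chromophore maturation.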